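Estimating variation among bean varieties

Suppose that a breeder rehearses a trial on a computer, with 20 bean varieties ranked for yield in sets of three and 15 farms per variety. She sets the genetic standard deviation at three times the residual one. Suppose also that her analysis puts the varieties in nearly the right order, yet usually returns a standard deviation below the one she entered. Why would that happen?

Two-stage analysis, which derives means from ranks and then weights them by precision, tends to underestimate genetic SD when replication is limited and the genetic-to-residual ratio is around two or higher. The cause is unsettled. Varieties that almost always come first or last receive huge variances and negligible weight, which probably narrows the spread. Alternatively, the loss may precede weighting, since large and enormous gaps yield almost identical ranks.

Greater replication helps in either event. Below a ratio of two, allow about 30 farms per variety. Above it, provide more, sometimes over 100, or weigh the harvest.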